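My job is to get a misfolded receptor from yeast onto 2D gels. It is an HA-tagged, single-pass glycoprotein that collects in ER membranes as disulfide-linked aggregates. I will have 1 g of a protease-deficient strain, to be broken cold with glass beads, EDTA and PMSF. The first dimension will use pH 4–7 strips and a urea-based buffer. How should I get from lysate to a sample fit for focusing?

Proteolysis is the obvious fear with a misfolded protein, but the strain, the cold and the inhibitors should cover that.

I am more interested in where the aggregate sits. My instinct is to clean it by dissolving everything around it, yet those surroundings cover part of the protein. When greasy surfaces lose their covering and nothing keeps the chains apart, they tend to stick to one another, so cleaning can make a clump harder to dissolve.

Here the covering is the bilayer, and I would be removing it if I borrowed the 1% Triton X-100 wash used for inclusion bodies. That wash can enlarge aggregates like mine until focusing buffer no longer dissolves them, probably because bared transmembrane segments associate. I would throw out most of the receptor after the clarifying spin and decide that it was inherently insoluble.

So I will keep detergent out of the lysis and any rinse. I'll lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, preclear at 800 × g for 5 minutes, and collect membranes at 16,000 × g for 45 minutes at 4°C. The drained pellet goes directly into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. CHAPS is known to be acceptable in that mixture. After another 45-minute spin at 20°C, I'll blot equal proportions of supernatant and pellet, boiling the latter in SDS with DTT, to see whether the receptor dissolved.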